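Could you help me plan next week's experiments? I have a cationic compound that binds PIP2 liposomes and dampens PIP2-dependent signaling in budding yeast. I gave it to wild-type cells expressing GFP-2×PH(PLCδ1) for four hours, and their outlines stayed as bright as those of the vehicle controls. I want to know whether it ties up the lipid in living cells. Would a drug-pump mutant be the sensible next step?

Lower PIP2 partway first, then repeat the treatment. At normal levels this tightly binding probe can stay put, probably by outcompeting your compound.

Induce myristoylated PI3K p110α, which consumes PIP2, with 2% galactose for five hours, with and without compound. Run kinase-dead p110α alongside, and confirm that active enzyme alone leaves intermediate labeling. For each strain, subtract the treated percentage of membrane-labeled cells from the untreated percentage. Sequestration predicts a larger drop with active enzyme. Then test growth with the milder soluble p110α, looking for greater inhibition than in kinase-dead cells.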